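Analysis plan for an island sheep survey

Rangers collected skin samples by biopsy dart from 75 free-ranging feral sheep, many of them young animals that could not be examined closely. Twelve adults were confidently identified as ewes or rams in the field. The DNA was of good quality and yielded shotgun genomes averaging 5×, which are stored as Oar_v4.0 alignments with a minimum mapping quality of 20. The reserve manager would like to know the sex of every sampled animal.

**Measurement.** We will express coverage as reads per megabase and form 26 ratios per sheep, X over each autosome. Their average is Rx, and its confidence bounds are Rx ± 1.96 × SD/√26.

**Calibration.** No animal will be classified until we have graphed the whole set, seen two distinct groups and found their centers with k-means (k = 2). Even good modern DNA gives centers of roughly 0.74 and 0.42 against this assembly, instead of 1.0 and 0.5. Borrowing the human limits of 0.80 and 0.60 would therefore miss ordinary ewes. A precise estimate near 0.74 will count as female and will not by itself suggest contamination or mosaicism.

**Assignment.** A lower bound over 0.65 will identify a ewe, and an upper bound under 0.50 will identify a ram. Other cases will stay open. We will move these boundaries if they do not fall within our own gap.

**Verification.** The boundaries are only starting points, so the twelve identified adults will serve as a check. Animals outside both groups will be examined for sample mixture or chromosomal abnormality.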